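A treatment that makes a product can, in excess, spoil it. Frozen shrimp digestive gland releases its nuclei simply on thawing in buffer. Adding the customary detergent can ruin them, probably because they are already exposed, and the poor harvest is easily misread as a need for harsher extraction.

Likewise, the short linker diaminopropane joins certain polymer chains, but a surplus lowers the temperature at which the material softens. Linkers attached at one end probably curl into rings and join nothing, although nitrogen content still looks right. In both cases, overtreatment is hard to recognise from the obvious measurement.

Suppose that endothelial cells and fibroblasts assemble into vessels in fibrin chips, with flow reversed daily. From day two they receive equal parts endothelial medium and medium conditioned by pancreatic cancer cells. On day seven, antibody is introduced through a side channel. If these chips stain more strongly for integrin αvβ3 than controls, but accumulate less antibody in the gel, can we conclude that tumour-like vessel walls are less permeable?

Here too, a strong treatment is untested against a milder one. Conditioned medium corresponds to the detergent or linker, and integrin, like nitrogen content, says nothing about connections. With colorectal medium, fractions of half or more raise the marker further but distort networks until perfusion is unreliable. Pancreatic medium may do likewise, in which case antibody that never arrived would be scored as antibody held back.

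The conclusion must wait for a dose chosen by perfusion. Unlike the detergent, this treatment cannot simply be omitted, so pilot one-third and below, with matched cell-free medium controls. Withdraw supplemental VEGF and FGF after 24 hours, testing continued supplementation alongside. Measure permeability at a fraction that changes vessel shape while reliably letting 70 kDa dextran cross the network.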